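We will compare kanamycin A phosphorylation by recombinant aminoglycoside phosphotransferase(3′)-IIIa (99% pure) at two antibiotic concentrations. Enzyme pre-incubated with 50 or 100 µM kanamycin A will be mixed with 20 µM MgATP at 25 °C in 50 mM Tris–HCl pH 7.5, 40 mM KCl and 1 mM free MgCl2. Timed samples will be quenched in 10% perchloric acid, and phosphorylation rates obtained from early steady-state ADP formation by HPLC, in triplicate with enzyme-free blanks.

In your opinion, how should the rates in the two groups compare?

Let's put the substrates on the board first. This enzyme's Km for kanamycin A is in the low micromolar range, roughly 10 µM. That gives us about 83% saturation at 50 µM and 91% at 100 µM, a rate difference of around 9%, or less if the apparent Km is lower. ATP at 20 µM is not saturating, but it is the same in both groups, and early sampling limits both its depletion and ADP inhibition.

Now we ask what else each ingredient does. Kanamycin is a polycation, so it could associate with ATP, stick to surfaces or inhibit by binding the enzyme–ADP complex. However, free magnesium is in at least tenfold excess over it, the buffer and KCl weaken nonspecific binding, and appreciable substrate inhibition by kanamycin A should need much higher concentrations. Pre-incubation consumes nothing because there is no phosphate donor.

Water is also a possible phosphate acceptor, and our enzyme-free blanks would miss enzyme-catalysed ATP hydrolysis. To distort the comparison, though, that reaction would have to rival phosphorylation or change sharply between the two concentrations. The enzyme's ATPase activity is slow beside its turnover with a good substrate, the acceptor site is mostly occupied in both groups, and 99% purity makes a large contaminating activity unlikely. A kanamycin-free reaction would put a number on it.

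Finally, perchloric acid can slowly hydrolyse ATP, which identically handled blanks correct for. It also frees enzyme-bound ADP, so we may see an initial burst if product release is slow. That shifts the intercept while leaving the steady-state slope intact.

We should therefore expect essentially the same rate in both groups, with the 100 µM group at most roughly 10% faster. Kanamycin is already close to saturating at 50 µM, so doubling it adds little.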